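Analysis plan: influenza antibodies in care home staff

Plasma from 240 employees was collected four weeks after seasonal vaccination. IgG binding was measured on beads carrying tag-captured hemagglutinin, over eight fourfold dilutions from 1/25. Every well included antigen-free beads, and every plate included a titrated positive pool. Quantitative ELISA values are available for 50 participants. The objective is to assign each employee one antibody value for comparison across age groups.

We will first overlay the curves without normalization. Plasma samples can plateau orders of magnitude apart, so a flat signal may still reflect antibody level. Individually fitted EC50s discard that height and overrate low curves. EC50 will therefore be used only if plateaus are shared, and no common Top will be forced on curves that differ.

Where heights vary, two readouts will be calculated:

1. Area under the curve (AUC) will be the trapezoidal area of antigen-bead minus empty-bead signal, over an identical log-dilution range for everyone.
2. The single-dilution score will be log(antigen-bead signal / empty-bead signal) at 1/100, provided signals there are near maximal and repeatable.

Both will be compared with ELISA by Spearman correlation, alongside EC50, because evidence for their advantage across platforms is limited. AUC will be primary unless this check contradicts it. Plots will be inspected for flattening among strong samples, and any converging on one ceiling will be diluted further. The pool will track plate drift. Results will be treated as semiquantitative ranks, without assuming proportionality to concentration.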